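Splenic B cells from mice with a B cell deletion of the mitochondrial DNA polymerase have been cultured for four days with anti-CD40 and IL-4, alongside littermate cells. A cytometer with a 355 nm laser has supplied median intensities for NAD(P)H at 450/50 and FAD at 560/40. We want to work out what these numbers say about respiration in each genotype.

Call the medians N and F, and define R = F/(N+F). Roughly, N is proportional to the cofactor pool size multiplied by its reduced fraction.

Over minutes, the pool changes little. Blocking respiration increases the reduced fraction, so N rises and R falls.

Over days, both factors can change. Activation takes controls from a resting value N₀ to N₀+G, whereas mutants can miss almost all of G. With equal F, it follows that F/(N₀+F) exceeds F/(N₀+G+F). Mutants then score higher despite respiring less, and extra FAD widens the gap.

We must therefore measure N₀ in resting cells of each genotype. Because fuel also affects N, we equilibrate aliquots for 45–60 minutes with and without glucose.

Most importantly, we test respiration within each sample. Add oligomycin, titrated around 10 µM, and calculate ΔN = N(plateau) − N(baseline). Respiring cells give a positive ΔN. High R with ΔN near zero suggests deficiency.

The missing gain is an observation on which laboratories differ, so measure G yourself and confirm the defect through oxygen consumption.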